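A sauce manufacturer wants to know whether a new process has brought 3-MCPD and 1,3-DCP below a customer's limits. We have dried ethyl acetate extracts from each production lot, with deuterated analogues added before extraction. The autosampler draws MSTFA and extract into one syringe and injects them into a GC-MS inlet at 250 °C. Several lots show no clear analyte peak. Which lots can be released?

A missing peak supports release only if a sample at the limit would give a visible one, so work out what makes the peak.

Area is proportional to amount injected × fraction silylated × fraction transferred. Silylation needs MSTFA in the liner, but MSTFA boils near 130 °C. At 250 °C it probably leaves before reacting fully. Cooling retains it, while excessive cooling slows reaction and transfer. The product of the two fractions therefore peaks in between, near 100 °C for these compounds.

Estimate that product as follows:

Apparent yield = co-injection area ÷ reference area, at equal injected amounts.

Make the reference by heating equal volumes of standard and MSTFA, sealed, at 70 °C for 60 minutes. Isotope ratios cancel both fractions, so use raw areas.

Even at 100 °C, expect under half. Ramping from 60 to 250 °C at 2 °C/s, with 120 seconds splitless, can give half or more.

Results differ between laboratories, so scan temperatures around 100 °C yourself. Then recalibrate, confirm that matrix spikes at the reporting limit are measurable, and rerun the lots before releasing any.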